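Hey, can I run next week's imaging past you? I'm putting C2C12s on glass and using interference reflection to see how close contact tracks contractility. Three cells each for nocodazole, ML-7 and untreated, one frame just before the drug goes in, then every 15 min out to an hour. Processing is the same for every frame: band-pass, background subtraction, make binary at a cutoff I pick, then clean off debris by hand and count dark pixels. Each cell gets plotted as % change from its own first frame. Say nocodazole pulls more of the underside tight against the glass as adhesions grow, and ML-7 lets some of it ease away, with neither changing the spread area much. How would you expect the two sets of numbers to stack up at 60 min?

A C2C12 cell meeting nocodazole loses much of its microtubule network over roughly 10 to 30 minutes. This releases GEF-H1, activates RhoA and increases myosin tension, so adhesions enlarge. A cell meeting ML-7 loses some myosin light chain phosphorylation over a similar period, and its tension-dependent contacts loosen, although Rho kinase preserves some pull. With the drugs left in and the stage warm and buffered, both states should persist at 60 minutes. Strong contraction could make a cell retract and lose dark pixels, but the stipulated constant spread area excludes that.

The hand-picked cutoff could matter because membrane at intermediate distances appears grey, and moving the cutoff changes both the starting count and the percentage change. However, membrane approaching the glass darkens over the relevant range, while membrane easing away brightens. A single reasonable cutoff therefore changes the size of each response much more readily than its sign. Reversing the order would take a cutoff that mostly counts noise, or substantial drift in focus or illumination, which should also be visible in the untreated cells.

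Filtering could also erase some real change, since band-pass and background subtraction suppress broad, uniform darkening. That would be serious if the whole underside moved as a featureless sheet. Growing adhesions, however, are local features roughly one to several micrometres long, and they survive ordinary filter settings.

At 60 minutes, the nocodazole cells should therefore show a positive change in dark pixels, the ML-7 cells a negative change, and the untreated cells should lie between them, near zero. The two responses need not be equal in size, and the exact percentages will depend on the cutoff, but the ordering should reflect the real changes in close contact.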